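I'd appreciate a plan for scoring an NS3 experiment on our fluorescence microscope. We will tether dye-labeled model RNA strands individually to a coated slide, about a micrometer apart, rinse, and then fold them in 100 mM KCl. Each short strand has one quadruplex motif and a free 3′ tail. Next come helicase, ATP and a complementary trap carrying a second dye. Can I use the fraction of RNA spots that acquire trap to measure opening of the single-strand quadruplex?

A two-color spot appears when a tethered RNA exposes its guanine-rich sequence and the trap pairs with it. The signal records a duplex, so its meaning depends on which structures could have supplied the RNA.

That becomes a difficulty when strands are folded together in solution. There, a short-loop model RNA in potassium forms both intramolecular and intermolecular quadruplexes, and NS3 produces duplex as the intermolecular form declines, with no measurable fall in the intramolecular one. Each form then has to be followed separately.

Your strands will be anchored singly before folding, at a spacing far beyond their reach. They cannot assemble into intermolecular quadruplexes, so any quadruplex converted to duplex was intramolecular. The ordinary count is appropriate.

1. After folding, image the RNA dye and record the spot positions. These define the population you will score.

2. Image the trap channel before adding reagents, so that stray fluorescent spots are not mistaken for product.

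3. Add NS3, ATP and trap, and image at set times with the potassium concentration held constant.

4. Treat a matching channel identically but omit NS3. This measures capture that needs no enzyme, including capture of any strands that were not folded.

5. At each time, divide the number of RNA spots carrying trap by the total number of RNA spots scored. Use the same detection settings in both channels.

6. Plot both fractions against time, and subtract the trap-only value from the helicase value. Repeat on independently prepared slides to estimate the variation.

The subtraction works here because the enzyme has no second, multistrand pool from which to release additional RNA. You need no extra separation to work out which kind of quadruplex supplied the product. Go ahead with spot counting, and present the excess over trap alone as NS3-dependent opening of the intramolecular quadruplex.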